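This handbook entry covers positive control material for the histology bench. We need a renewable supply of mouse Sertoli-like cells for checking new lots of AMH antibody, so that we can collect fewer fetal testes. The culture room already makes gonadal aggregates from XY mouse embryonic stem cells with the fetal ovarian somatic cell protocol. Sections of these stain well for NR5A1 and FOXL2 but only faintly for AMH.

1. Follow the existing protocol until day 4, preferably with 10% KnockOut Serum Replacement, because the early steps establish gonadal identity.
2. Then add 20 μM IWR1. Without this WNT inhibitor, even XY aggregates become ovarian. Lower doses are unvalidated.
3. Retain 20 ng/mL BMP4 and 2 ng/mL FGF9. Although BMP is pro-ovarian in embryos, Sertoli-like cells form with it present, and removing it is untested.
4. Fix around day 8, since differentiation is unfinished on day 6.
5. Stain beside untreated aggregates using a trusted antibody lot, to confirm that AMH has risen before relying on the material.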